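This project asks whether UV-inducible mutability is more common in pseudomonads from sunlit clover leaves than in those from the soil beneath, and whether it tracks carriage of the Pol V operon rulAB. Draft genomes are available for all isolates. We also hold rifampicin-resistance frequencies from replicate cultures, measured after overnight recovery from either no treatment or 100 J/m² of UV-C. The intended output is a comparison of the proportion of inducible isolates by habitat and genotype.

The obvious first analysis would label each isolate positive or negative from the existing counts and cross-tabulate the labels. We will not do this, because a high dose can conceal even a tens-of-fold response, probably by killing cells that would have become mutants. If soil isolates are more easily killed, a difference in tolerance would appear as a difference in mutability. Genomes cannot identify the affected isolates, since strains with several rulAB operons can still be sensitive. Neither extra replicates nor a responsive control would remove the bias.

1. We will mark existing negatives "inconclusive; lower doses not tested". Clear positives remain valid, although their size may be understated.
2. As the essential step, we will split independent mid-exponential cultures of every isolate, however sensitive, across 0, 2, 5, 10, 20 and 100 J/m². Medium, density and liquid depth will be fixed, and controls with and without Pol V will receive all doses.
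3. Survival will be measured at once in the exposed suspensions, because values obtained on agar may not apply.
4. After overnight regrowth in darkness, we will calculate mutant frequency as resistant cells over viable cells, and induction as the median irradiated frequency over the median unirradiated frequency. Each dose will be compared with zero by a rank-based test with Holm correction.
5. We will add lower doses wherever the lowest gives peak induction or heavy killing. If no dose kills, we will check the lamp and shielding before going higher. These checks matter because the starting range rests on few strains from one laboratory.
6. Isolates with a significant increase at any dose will be scored as inducible. "Not detected" will require a series that includes low doses with good survival.
7. Only then will we compare proportions by habitat and genotype, reporting dose, survival and unresolved isolates.

Any link with rulAB will be described as an association. Modest induction can occur without Pol V, and attribution would require deletion and complementation.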